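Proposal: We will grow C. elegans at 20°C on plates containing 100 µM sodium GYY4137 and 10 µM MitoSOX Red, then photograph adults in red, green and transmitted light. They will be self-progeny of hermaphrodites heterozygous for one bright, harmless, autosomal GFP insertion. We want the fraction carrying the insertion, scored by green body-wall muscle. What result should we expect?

Review: A compound shares its plate with a probe, which invites error whenever the compound can weaken the signal on which a conclusion rests. Indeed, GYY4137 at this dose can quench MitoSOX, making worms look almost free of superoxide. A superoxide claim would call for separate staining and a worm-free compatibility test.

Your count, however, comes from GFP, and transmitted light reveals the noncarriers. Even complete loss of the red signal would move no animal between categories.

Expect about three quarters to be green, with little red in either class. Use the plates as proposed, and divide green animals by total animals. Any quenching of MitoSOX leaves that fraction unchanged.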